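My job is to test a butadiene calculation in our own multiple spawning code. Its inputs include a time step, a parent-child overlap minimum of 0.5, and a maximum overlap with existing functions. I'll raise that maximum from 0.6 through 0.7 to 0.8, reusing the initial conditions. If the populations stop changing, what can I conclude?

I would be reading a plateau off an acceptance limit. Such a scan fails if the limit doubles as a requirement pointing the other way, since each step then excludes candidates as well as admitting them.

FMS90 has that arrangement. Its omax sets both the resemblance a child needs to its parent and the redundancy allowed after back-propagation. Raising it to 0.9 can starve the basis and slow decay, as can dropping it to 0.1, hence the advice to use 0.4–0.6.

The trouble needs a shared number, though, and we have two inputs. My parent requirement stays at 0.5 while the duplicate test alone becomes more permissive. The FMS90 range needn't bind that ceiling. I'll run the scan as written and, if it flattens, report that the populations are converged with respect to the redundancy cutoff.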